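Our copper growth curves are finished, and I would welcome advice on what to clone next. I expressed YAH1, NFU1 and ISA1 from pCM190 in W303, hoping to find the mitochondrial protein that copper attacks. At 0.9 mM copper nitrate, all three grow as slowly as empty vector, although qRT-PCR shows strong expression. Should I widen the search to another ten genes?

Change the host before cloning more. W303 has functional Hap1, and its mitochondrial reserve may mask rescue by a real target. Move your plasmids into Hap1-defective BY4741, retitrate copper to slow growth without stopping it, and compare with empty vector again. Include HAP1-complemented cells, since evidence for this effect is limited to ferredoxin, but keep hits that vanish there. Do not reach for antioxidant knockouts, where protection can disappear or become hypersensitivity. If W303 is obligatory, test weakened alleles for sensitivity at a barely inhibitory dose.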